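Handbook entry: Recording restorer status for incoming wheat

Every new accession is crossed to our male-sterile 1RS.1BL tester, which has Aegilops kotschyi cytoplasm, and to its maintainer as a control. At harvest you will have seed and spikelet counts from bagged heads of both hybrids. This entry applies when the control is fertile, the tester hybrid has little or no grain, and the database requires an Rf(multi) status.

This pattern can develop even when Rf(multi) is functional, for reasons still unknown. The control implicates only the cytoplasm.

1. Record "unresolved", because fertility will probably return after backcrossing, although evidence is sparse.
2. Fertilize the sterile hybrid with maintainer pollen, which preserves its cytoplasm.
3. Keep marker-confirmed 1B + 1RS.1BL progeny, since they carry the accession's 1BS.
4. Score bagged heads beside a single-dose restorer. Matching it, at roughly two seeds per spikelet, means the allele works.
5. Before recording "nonrestoring", require sterility in later backcrosses and with another tester, as background may matter.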